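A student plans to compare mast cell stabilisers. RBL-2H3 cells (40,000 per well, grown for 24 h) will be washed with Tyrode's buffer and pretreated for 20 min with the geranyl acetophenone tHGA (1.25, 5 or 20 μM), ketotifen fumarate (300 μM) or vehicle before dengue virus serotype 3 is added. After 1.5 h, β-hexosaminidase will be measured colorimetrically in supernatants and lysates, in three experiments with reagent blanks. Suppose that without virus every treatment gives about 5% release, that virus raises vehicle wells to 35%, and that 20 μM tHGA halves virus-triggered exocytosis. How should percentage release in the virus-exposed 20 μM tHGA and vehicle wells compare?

RBL-2H3 cells store β-hexosaminidase in their secretory granules and discharge it during exocytosis. The enzyme cleaves a colourless substrate to give a coloured product, so blank-corrected absorbance measures how much is in the supernatant and how much remains in the lysed cells. Percentage release is 100 × supernatant activity ÷ (supernatant activity + lysate activity). Because each well is compared with its own total, modest differences in cell number largely cancel.

Measured release includes both spontaneous release and the portion triggered by the stimulus. Here, spontaneous release is about 5% with every treatment, which indicates that tHGA alone is neither making the cells leak nor shifting the baseline. In vehicle wells, virus raises release from 5% to 35%, so the virus-triggered portion is 30 percentage points. Halving that leaves 15 points, to which the unchanged 5% baseline is added.

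The virus-exposed wells given 20 μM tHGA should therefore show about 20% release, compared with about 35% in the vehicle wells. Correspondingly more enzyme stays in their lysates, about 80% of the total against 65%.

Inhibition is calculated after subtracting the baseline: 100 × [1 − (20 − 5) ÷ (35 − 5)] = 50%. The raw reading falls by only about 43%, because the spontaneous portion is present in both sets of wells.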